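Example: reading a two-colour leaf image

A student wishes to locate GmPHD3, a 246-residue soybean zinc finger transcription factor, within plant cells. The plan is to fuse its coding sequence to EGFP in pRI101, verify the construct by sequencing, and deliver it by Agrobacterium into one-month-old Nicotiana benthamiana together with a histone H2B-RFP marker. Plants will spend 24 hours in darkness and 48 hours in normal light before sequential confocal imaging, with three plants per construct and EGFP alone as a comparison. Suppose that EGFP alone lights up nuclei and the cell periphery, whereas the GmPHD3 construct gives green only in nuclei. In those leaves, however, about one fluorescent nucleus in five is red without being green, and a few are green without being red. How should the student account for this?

Green reports folded EGFP, whether or not it is still attached to GmPHD3, so cleavage is worth considering. However, free EGFP would look like your control, lighting the peripheral cytoplasm as well as nuclei. For released tag to dominate the signal, that outline would have to appear, and it does not. Minor cleavage remains possible but would not explain nuclear confinement.

Could the green be something other than EGFP? Bleed-through from RFP would track the red signal, and sequential imaging largely prevents it. Your red-only and green-only nuclei show that the channels are independent. Leaf autofluorescence comes mainly from chloroplasts, walls and damaged cells, so it would hardly mimic this pattern.

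The mismatch follows from delivery. The fusion and marker travel on separate T-DNAs, and each cell receives and expresses variable amounts of each. Some express only one detectably, and a stable, bright histone marker will often be visible where a transcription factor is too scarce to see.

The student should attribute the single-colour nuclei to ordinary variation in transient co-expression, for which one in five is unremarkable. Score localization in cells expressing both, report the proportions, and conclude that GmPHD3-EGFP is nuclear in these leaf cells.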